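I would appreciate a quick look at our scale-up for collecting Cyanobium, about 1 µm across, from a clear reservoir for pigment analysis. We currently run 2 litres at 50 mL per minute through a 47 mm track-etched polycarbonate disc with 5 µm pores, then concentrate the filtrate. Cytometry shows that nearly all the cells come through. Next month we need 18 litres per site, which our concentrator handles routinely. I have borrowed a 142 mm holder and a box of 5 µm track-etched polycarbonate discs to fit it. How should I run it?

You can scale this by area in the ordinary way. Changing prefilters puts small cells at risk when a membrane gives way to a fibrous cartridge, which can trap a third or more of them within its thickness even at a 20 µm rating. Your larger discs are still track-etched polycarbonate with the same discrete holes. There is no fibre bed, so keep the 5 µm pores and skip any search for a coarser filter.

The area increases by about (142/47)², or ninefold. Your volume also increases ninefold, so each square centimetre will receive about the same load as before.

1. Wet the disc, seat it without wrinkles and bleed the air from the holder.
2. Pump at about 450 mL per minute to preserve your present flow per unit area. Each site should take around 40 minutes.
3. Keep to your usual pressure, and replace the disc if the flow drops markedly.
4. Concentrate the filtrate, take your routine count and keep the cells cold and dark until you extract the pigments.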